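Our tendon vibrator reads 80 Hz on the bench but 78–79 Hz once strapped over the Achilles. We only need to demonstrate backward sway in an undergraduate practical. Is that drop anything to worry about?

No, that drop is nothing to worry about. Small motors commonly slow a little under load, and muscle spindles respond well across a broad range around 80 Hz, so 78–79 Hz will give you the same demonstration.

Strap the vibrator snugly over the tendon at about ankle bone level, using one on each leg if you have two. Have the volunteer stand barefoot with feet fairly close together and eyes closed, allow ten seconds of quiet standing, then vibrate for 10–20 seconds. The backward lean usually appears within a few seconds. Repeating it with eyes open shows nicely how vision reduces the effect.

Put a spotter directly behind, because some people lean far enough to step, and keep them there after switching off, when there can be a forward rebound. Tell volunteers they may feel unsteady, but leave the direction as a surprise so they don't brace against it.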